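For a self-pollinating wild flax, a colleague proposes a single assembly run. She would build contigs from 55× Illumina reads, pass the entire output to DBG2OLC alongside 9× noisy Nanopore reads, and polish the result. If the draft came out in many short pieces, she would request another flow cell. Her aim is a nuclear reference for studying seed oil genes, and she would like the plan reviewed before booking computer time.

The plan should test its contig input before paying for more sequencing. DBG2OLC overlaps long reads using contigs as anchors. In the spider Stegodyphus dumicola, with roughly 9× PacBio data, removing contigs by depth and length yields a longer, less fragmented assembly. Whether that carries over to flax or Nanopore reads is unsettled, but if so, her single run would sacrifice contiguity unnoticed.

She should plot contig depth against length and assemble three sets: everything, contigs over 300 bp, and contigs over 300 bp at 0.5 to 1.5 times the depth where long contigs cluster. Settings must match, with `LD 0` to recompute the compressed reads.

Next she should compare total length and N50, a measure of contiguity. Since errors can inflate both, she should polish the best filtered draft and the control with all quality-passed short reads. She can then compare BUSCO gene completeness and duplication, short-read mapping, and sites where several long reads break off together.

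She should adopt filtering only for a gain with no worse checks, choosing length alone if it does at least as well as both filters.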